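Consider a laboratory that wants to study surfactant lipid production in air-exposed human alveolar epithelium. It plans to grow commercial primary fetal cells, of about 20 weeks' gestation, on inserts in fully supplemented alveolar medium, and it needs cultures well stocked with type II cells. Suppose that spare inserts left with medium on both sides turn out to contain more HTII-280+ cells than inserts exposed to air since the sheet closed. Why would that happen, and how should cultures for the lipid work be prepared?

The type II population forms later than the monolayer. Confluence comes around day 3, whereas HTII-280+ cells accumulate afterward and become more abundant under liquid than at an air interface. With submersion, they make up about one cell in ten at days 7–14, peak near day 14 and then dwindle. Lifting at closure therefore probably leaves fewer surfactant-producing cells to study.

The reason has not been settled. Submersion may encourage type II cells to divide, possibly with the underlying type I-like sheet as a niche. Another idea, so far untested, is that apical supplements induce HTII-280 in existing immature cells. A difference in counts cannot distinguish these explanations, and both recommend the same schedule.

Use alveolar epithelial cell medium containing CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10 and Jagged-1 peptide throughout, and limit submersion to 7–14 days. Following a day-14 lift, the population is retained, junctions appear better developed and cellular phosphatidylcholine increases, though culture age may account for part of these gains. For the lipid work, lift on day 14 and extract after 7–14 days in air.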